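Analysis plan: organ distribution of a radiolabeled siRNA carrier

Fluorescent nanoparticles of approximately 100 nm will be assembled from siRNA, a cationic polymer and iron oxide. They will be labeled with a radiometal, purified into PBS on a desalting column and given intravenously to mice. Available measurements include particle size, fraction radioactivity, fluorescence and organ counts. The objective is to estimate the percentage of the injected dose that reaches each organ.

The customary approach is to inject the column pool as collected, sparing delicate complexes further handling. However, desalting into PBS can itself create aggregates around a micron across. These may be trapped in lung capillaries and counted as carrier uptake. All animals will therefore receive filtered material, with doses based on the filtrate.

1. We will rehearse the whole preparation with nonradioactive metal, recording dynamic light scattering after labeling, desalting and filtration. The final sample must show one population with a polydispersity index below about 0.3. On agarose gel, it must release free siRNA only when heparin is added.
2. We will use the lowest chelator loading that labels efficiently. Excess can enlarge particles to about 200 nm, where filtration becomes unsuitable.
3. The PD-10 column will be equilibrated with about 25 mL PBS, loaded, and eluted in 0.2 mL fractions. The richest fractions with coincident radioactivity and fluorescence will be combined to give about 1 mL.
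4. This pool will pass through a sterile 0.22 µm PVDF syringe filter. We anticipate keeping roughly four fifths. A prominent aggregate peak need not mean heavy losses, because light scattering overweights large particles.
5. We will assay the filtrate for activity per milliliter and for concentration, calibrated against the same particles. It may be about twenty times more dilute than the stock.
6. Injection volume will equal dose per kilogram × body mass ÷ filtrate concentration. It must be within approved limits and contain sufficient activity, plus sufficient iron for any MRI.
7. Thin-layer chromatography will establish radiochemical purity, which will not be treated as evidence about size.
8. Organ uptake will equal 100 × organ activity ÷ injected filtrate activity, with both corrected to the same time.

Support for this procedure comes from one particle platform, and its benefit to biodistribution is inferred from improved size. We will therefore verify recovery and cargo retention for each formulation.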